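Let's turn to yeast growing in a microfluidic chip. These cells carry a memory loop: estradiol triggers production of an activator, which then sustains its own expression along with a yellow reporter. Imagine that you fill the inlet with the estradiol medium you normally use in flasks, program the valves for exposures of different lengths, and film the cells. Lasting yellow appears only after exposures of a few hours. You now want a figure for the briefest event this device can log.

It is tempting to read that figure straight off the movie. But every exposure came from the same bottle, and you chose its concentration because it works in a flask, where cells have all day. To be remembered, a pulse must push the activator past the point where it sustains itself. A weak push may take hours to get there. In a bacterial toggle, five times the inducer can reduce hours to something like thirty minutes. The evidence is thin, and I can't promise that factor in yeast, so here is how you find out.

First, and above all, change concentration and time together. Feed separate channels with one, two and a half, five and ten times your normal dose. At each, give separate chambers fifteen, thirty and sixty minutes, plus the long exposure you trust. Cover the whole range, because a timid increase may show nothing. Watch that the cells keep budding normally.

Second, flush thoroughly twice and allow several divisions in clean medium. Run a strain without the feedback loop beside yours. It should go dark. If it doesn't, you may be looking at old reporter, or at estradiol seeping back out of the chip.

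Third, count the cells that are on, using untreated cells to draw the line. A cell can remember and still be dimmer than one sitting in inducer.

Fourth, pick the shortest pulse that gives the fraction you need at each dose. Keep raising the dose until it stops helping or starts hurting, then tighten the time steps.

Finally, keep filming under the intended conditions to see whether the memory lasts.

Your result has four numbers: duration, concentration, fraction switched and time since the flush. And if the events you hope to log involve only traces of estradiol, use the timing measured at those trace levels.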